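Sampling time points is meant to make recorded and simulated brain activity manageable enough to compare. For grid cells, though, choosing highly active moments favors the pattern in recordings, while choosing randomly favors simple simulations, probably because high activity reflects rhythm in one and noise in the other.

Likewise, the usual buffer for the DNA repair enzyme APE1 lets it cut ordinary damage but makes peptide-linked damage look uncuttable. For unknown reasons, that reaction prefers low magnesium and mild acidity. In both fields, one shared setting can make a candidate look worse than it would under another.

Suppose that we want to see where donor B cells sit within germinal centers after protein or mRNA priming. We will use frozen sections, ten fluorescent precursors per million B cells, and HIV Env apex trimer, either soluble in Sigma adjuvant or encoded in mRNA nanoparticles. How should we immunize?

Standardizing across unlike materials can leave one outside its working range. Our counterpart to the sampling rule or buffer is the route, and using muscle throughout would leave almost no protein-primed donor cells to image. This protein formulation barely primes intramuscularly, but works intraperitoneally at the same dose. Changing route also changes the organ, so differences cannot be credited to format alone.

1. A day after transfer, inject 10 μg of trimer intraperitoneally, in 100 μL each of PBS and adjuvant.
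2. Give 10 μg of mRNA nanoparticles intramuscularly, and add intramuscular protein as a route control.
3. On day 13, section spleens from intraperitoneally injected mice and inguinal nodes from the others.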